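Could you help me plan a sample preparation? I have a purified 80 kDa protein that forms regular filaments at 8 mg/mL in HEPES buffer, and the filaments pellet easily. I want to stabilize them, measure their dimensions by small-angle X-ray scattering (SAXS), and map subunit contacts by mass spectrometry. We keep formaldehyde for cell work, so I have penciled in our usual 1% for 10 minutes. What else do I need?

Change the reagent first. At 1%, formaldehyde can aggregate purified protein and disrupt filaments within 10 minutes, inflating apparent size and mass. Cells probably tolerate it because crowding restrains their proteins. Use the NHS ester BS³, which at 1-10 mM generally leaves scattering essentially unchanged for up to an hour.

1. Dissolve BS³ immediately before use in amine-free buffer near pH 7.4.
2. Calculate molar excess as reagent concentration (mM) times protein mass (kDa), divided by protein concentration (mg/mL). Starting at 1 mM gives you 1 × 80 / 8, a tenfold excess. Use less if you dilute the protein.
3. Run a time course centered on 30 minutes beside an untreated control. Quench each aliquot with 20-50 mM Tris, pH 8.
4. On a denaturing gel, find the mildest treatment that links enough subunits.
5. Pellet an untreated aliquot and cross-link its supernatant identically. Subtract its scattering at matching times to remove the contribution of unassembled protein.
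6. Overlay the corrected treated and untreated curves. Reject conditions that smear the filament oscillations or raise intensity at scattering vectors q below about 0.5 nm⁻¹. An upturn proportional to q⁻⁴ signals large, compact aggregates.
7. Set aside cross-links also identified in the supernatant, then check the remainder against a Cα distance limit of about 30 Å if you have a model. Damaged samples can pass this check, so it cannot replace the overlay.

If you must use formaldehyde, try 0.1% for 10-20 minutes, quench with 500 mM Tris, pH 8, and leave gel samples unheated. Expect severalfold fewer links than at 1%. Longer exposure alters structure, so switch reagent if linkage is inadequate.

These conditions rest on only a few proteins near your concentration, which makes your pilot essential. Matching curves establish overall shape only, so assay activity separately if it matters.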